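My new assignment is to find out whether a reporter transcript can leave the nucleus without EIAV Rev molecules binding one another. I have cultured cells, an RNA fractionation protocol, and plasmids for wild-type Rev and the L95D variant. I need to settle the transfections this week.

First I must put an SV40 nuclear localization signal on the C-terminus of L95D. Unmodified, it mislocalizes and fails even where weak multimerization would suffice. The fusion recovers only partly, leaving small deficits ambiguous. E109K is my other option, normally localized but mild enough to miss dependence. After checking localization and self-association, I'll compare export with wild type and no Rev, looking for a loss clearly beyond that of a short control transcript. Whatever I find belongs to this reporter only, because the need for multimers tends to grow with RNA length.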